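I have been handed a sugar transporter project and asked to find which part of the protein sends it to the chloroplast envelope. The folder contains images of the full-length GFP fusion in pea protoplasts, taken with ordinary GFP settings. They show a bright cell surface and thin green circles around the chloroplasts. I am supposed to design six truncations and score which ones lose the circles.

Chloroplasts can produce green circles through their own fluorescence at ordinary GFP settings. Neither that shape nor chlorophyll's red peak protects me, so I could be mapping a targeting signal that does not exist. Before cloning, I will image untransfected cells identically and measure green-channel lifetimes with the full-length fusion. Do the circles match surface GFP, probably 2–3 ns, or the usually faster decay inside chloroplasts? If they lack GFP's lifetime, I have no envelope phenotype to score. If they have it, I will confirm the membrane and then design truncations.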